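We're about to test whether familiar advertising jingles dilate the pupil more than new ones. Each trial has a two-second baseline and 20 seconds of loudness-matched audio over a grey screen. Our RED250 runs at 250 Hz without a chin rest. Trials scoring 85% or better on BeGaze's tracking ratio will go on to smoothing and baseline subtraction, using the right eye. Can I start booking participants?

Consider what your one entry test is allowed to overlook. A completeness figure that forgives normal pauses is only as good as the rule for recognising them. If that rule never asks how long a pause has lasted, outright failures are forgiven as well.

Here the forgiven pauses are blinks. SMI's ratio deducts nothing for them, and the detector apparently accepts a blink of any duration. A dropout could swallow your entire baseline and much of the jingle while the trial still passed. You would have less data than you believed, and subtracting an unreliable baseline would shift every point in that trial, creating or concealing a dilation.

Book people once you have added a direct check of the right eye. In the unsmoothed export, treat a sample as valid only if its diameter is positive and it has no blink label. Calculate coverage against the full trial length, and begin by excluding trials containing a blink longer than five seconds. Give the baseline its own stricter test: at least 200 valid samples out of 500, and no blink over 500 ms. These thresholds are practical starting points, so tune them to the coverage and blink durations in your pilot recordings.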